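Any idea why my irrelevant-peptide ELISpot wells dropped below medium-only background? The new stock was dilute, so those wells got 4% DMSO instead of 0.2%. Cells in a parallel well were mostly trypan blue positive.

The 4% DMSO almost certainly killed your cells. Dead cells can't produce even background spots, which fits the trypan result.

Repeat with DMSO matched at 0.2% across wells, including a vehicle control. That needs a stock 20 times stronger, so dissolve fresh powder or lyophilize and redissolve what you have. Otherwise, borrow another irrelevant peptide. Dilute it in medium before adding cells.

To confirm, incubate cells overnight with 0.2% and 4% DMSO alone and compare viability. If the new peptide still kills at 0.2%, replace that lot.

Exclude the affected wells, since subtracting them would inflate your responses. Your 0.2% test wells can still be read provisionally against medium alone, provided the positive control worked.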